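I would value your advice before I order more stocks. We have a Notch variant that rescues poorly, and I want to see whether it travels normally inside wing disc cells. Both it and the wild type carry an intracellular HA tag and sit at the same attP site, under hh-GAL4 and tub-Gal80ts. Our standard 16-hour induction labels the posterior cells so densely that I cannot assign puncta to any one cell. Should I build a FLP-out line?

Try a two-hour induction with your present flies first. It seems too short to show anything, yet it can give detectable Notch in single cells surrounded by unlabelled neighbours. The protein is then still in the endoplasmic reticulum (ER), giving you a starting point that overnight expression obscures.

1. Rear larvae at 18 °C and move them to 29 °C for two hours.
2. Fix one batch immediately and put the remainder back at 18 °C.
3. Scan the posterior compartment at high magnification from apical to basal, using the anterior as background. Look for puncta around nuclei, and stain for Calnexin because they resemble endosomes.
4. Fix further batches during the chase. Expect wild-type protein in Golgi at about one hour (Golgin84), across the apical membrane at two, and also in endosomes (Rab5, Rab7) and nuclei at four.

These timings come from limited, qualitative observations, so check the wild type first. Cut the pulse if positive cells touch, and extend it if there are none. You should see a gross block in the variant, but cannot rule out slightly slower transport.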